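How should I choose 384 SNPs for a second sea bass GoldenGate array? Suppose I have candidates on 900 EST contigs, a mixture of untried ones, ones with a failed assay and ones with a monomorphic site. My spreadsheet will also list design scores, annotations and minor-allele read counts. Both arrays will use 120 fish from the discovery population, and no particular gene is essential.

Some of your candidates have a track record, because a prediction from the same evidence has been tried. A disproved prediction casts doubt on its siblings, while an unreadable test says little about them.

On a contig, the reads that suggested one nonexistent or rare SNP probably suggest others, whereas an obstacle under an oligo can be left behind. Sorting on score alone ignores this and wastes slots.

Monomorphism carries over strongly, and failure hardly at all. As a rough guide from limited evidence, a marker costs two assays on untried or failed contigs and three on monomorphic ones. So fill the array from untried and failed contigs at equal priority, avoiding the failed oligo positions. Among designable sites, it is sensible to prefer more than two minor-allele reads, though this favours common alleles. Turn to monomorphic contigs only if slots remain, whatever their scores.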